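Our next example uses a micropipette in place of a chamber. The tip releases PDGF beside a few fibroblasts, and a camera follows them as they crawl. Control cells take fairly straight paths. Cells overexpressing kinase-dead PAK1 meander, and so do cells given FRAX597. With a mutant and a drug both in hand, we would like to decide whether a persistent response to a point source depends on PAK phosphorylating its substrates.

Repeat the experiment with PI3K inhibited before you decide. Mutant and drug both leave inactive PAK, which appears to act as a scaffold that overdrives PI3K, so they can mislead together. Labs disagree on this, so first examine your own cells' phospho-AKT and cortactin rings. Then run vehicle, FRAX597, LY294002 and both, with and without the gradient, verifying that each drug works. Provided the response survives LY294002 alone, restored gradient-induced persistence with both drugs means cells can respond without PAK catalysis when PI3K is inhibited. A remaining defect supports a requirement without proving it.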